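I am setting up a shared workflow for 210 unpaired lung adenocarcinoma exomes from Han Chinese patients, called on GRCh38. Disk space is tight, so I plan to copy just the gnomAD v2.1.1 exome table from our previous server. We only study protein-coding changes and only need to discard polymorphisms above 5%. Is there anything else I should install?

Yes, make room for current gnomAD exomes first, then gnomAD genomes, ExAC, 1000 Genomes and a Chinese population panel. Reject normalized variants whose ancestry-matched frequency tops 5% in any one of them. Restricting yourself to common coding variants offers no protection, because a table can omit an allele that most patients carry. Record such gaps as unknown. The v4 exomes may catch around a quarter more than your table does. That is only a rough guide from limited evidence, so run one batch through both versions and compare the totals removed.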